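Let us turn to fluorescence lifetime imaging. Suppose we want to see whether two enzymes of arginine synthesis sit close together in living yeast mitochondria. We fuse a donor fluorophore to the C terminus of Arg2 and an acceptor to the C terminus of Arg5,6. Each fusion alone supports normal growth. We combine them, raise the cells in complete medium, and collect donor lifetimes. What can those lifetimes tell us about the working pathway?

They tell us little until we know that these cells make arginine. Two tags that are harmless separately can, on this pair, produce an auxotroph, and complete medium conceals it.

You might object that Arg5,6 is cut in two, so the acceptor should ride on the reductase while Arg2 binds the kinase. The combination can fail anyway. Perhaps a larger assembly withstands only one disturbance. That mechanism is inferred, and the evidence comes from plates in one background, but a map of binding partners plainly cannot approve your design.

So take the untagged, donor-only, acceptor-only and two-colour strains. Wash them, adjust to OD 0.5, and spot tenfold dilutions on rich plates, minimal plates, and minimal plates containing 1 mM arginine. If only the two-colour strain needs arginine, confirm that in independent isolates, then relocate or replace a fluorophore and test again. Feeding arginine merely lets you image a faulty pathway.

Repeat this for every mutant you image. Deleting SAM5 can relieve this pair's defect while making tagged Arg7 with tagged Arg5,6 fail.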